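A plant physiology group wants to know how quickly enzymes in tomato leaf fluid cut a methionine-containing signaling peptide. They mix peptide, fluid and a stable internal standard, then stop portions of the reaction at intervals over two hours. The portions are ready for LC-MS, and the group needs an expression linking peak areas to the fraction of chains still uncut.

Most people would plot the original ion's area, U. However, starting peptide = unmodified + oxidized + cut, so U falls through two routes. Oxidized chains remain whole and can approach half the material in two hours.

Therefore, also record their ions, 15.999/z higher per oxygen at charge z, and total their areas as X. With internal standard area S and similar molar responses:

Fraction uncut = [(U + X)/S] at time t ÷ [(U + X)/S] at time zero.

Measure X in every portion. Limited evidence suggests that oxidation depends on the enzyme preparation, so a fluid-free blank cannot substitute.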